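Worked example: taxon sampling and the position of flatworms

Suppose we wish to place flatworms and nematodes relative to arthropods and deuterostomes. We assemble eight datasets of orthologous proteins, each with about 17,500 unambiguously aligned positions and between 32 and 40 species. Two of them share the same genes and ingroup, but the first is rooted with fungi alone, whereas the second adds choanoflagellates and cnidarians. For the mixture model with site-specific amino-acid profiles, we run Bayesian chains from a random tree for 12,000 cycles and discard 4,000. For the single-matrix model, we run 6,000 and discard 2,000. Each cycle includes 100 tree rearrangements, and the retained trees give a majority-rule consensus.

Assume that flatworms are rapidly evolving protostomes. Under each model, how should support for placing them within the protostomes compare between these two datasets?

The step to examine most closely is rooting, because your outgroup does more than mark the root. Fungi sit at the end of a long branch and can attract other long branches, including flatworms. Many aligned positions tolerate only a few amino acids, so distant lineages often reach the same residue independently. A single matrix underestimates that convergence and reads it as ancestry. With 17,500 positions, the bias can readily outweigh the true signal and attract high support. Adding choanoflagellates and cnidarians breaks up the long branch and clarifies the ancestral states, while site-specific profiles address the convergence itself.

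Keeping only unambiguously aligned positions removes alignment errors, but it also retains constrained sites that may be saturated, so it will not remove this bias. Because your two datasets share genes and ingroup, that filtering is unlikely to explain a difference between them.

The remaining steps could matter if a chain stayed near its random start or became trapped, since the consensus would then make poor mixing look like certainty. Your burn-ins allow 400,000 and 200,000 rearrangements, which is reasonable for at most 40 species, although agreement between independent chains is the real check. The unequal run lengths mainly affect precision and do not favour either placement.

Under the single-matrix model, you should therefore expect a large shift. With fungi alone, support for flatworms within protostomes should be low, probably near zero, with flatworms drawn confidently to the base of Bilateria. With choanoflagellates and cnidarians added, they should move into the protostomes with high support, though they may still be attracted to fast-evolving nematodes if those are included. Under the mixture model, they should fall within protostomes in both datasets, with substantial support that changes much less, perhaps rising somewhat with the closer outgroups.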